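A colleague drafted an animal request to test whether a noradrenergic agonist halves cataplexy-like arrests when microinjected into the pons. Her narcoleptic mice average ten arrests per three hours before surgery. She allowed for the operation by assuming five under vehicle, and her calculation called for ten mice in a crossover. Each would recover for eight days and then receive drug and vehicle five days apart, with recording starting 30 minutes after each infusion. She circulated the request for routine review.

The assumed five arrests is the number to change. Cannulating the pons and infusing vehicle just before recording can nearly abolish this behavior, so a better starting value is 5% of baseline, or 0.5 per session. Over half of her vehicle recordings would probably contain nothing for the agonist to prevent.

For 80% power at a two-sided 5% level, a crossover needs about n = 7.85 × [1/m + 1/(Rm)] / (ln R)² mice. Here m is each mouse's expected vehicle count summed over sessions, and R is the drug-to-vehicle rate ratio. Setting both to 0.5 gives about 98 mice, before allowing for extra variation between sessions.

She should request a pilot instead, particularly as the 5% figure is provisional. Recording before surgery, after recovery without infusion, and after vehicle will show how much is lost at each stage. She can then explore longer recovery, habituation or palatable food, although none is an established remedy. The suppression experiment should wait until the measured vehicle rate supports a practical sample size.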